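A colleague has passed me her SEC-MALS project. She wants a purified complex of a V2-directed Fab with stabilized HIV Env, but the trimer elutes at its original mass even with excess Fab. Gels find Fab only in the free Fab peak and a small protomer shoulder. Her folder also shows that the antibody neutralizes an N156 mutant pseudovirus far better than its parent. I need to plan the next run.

I'll change the antigen first, introducing N156Q while preserving N160 and the stabilizing mutations. The neutralization gain suggests this Fab needs occluded-open Env, whose protomers swing outward yet stay together. More Fab is unlikely to overcome a tightly closed apex, and that shoulder doesn't prove breakage. Because N156 changes can weaken PGT145 binding and increase non-native particles, I'll check binding before affinity purification and inspect trimers by EM before mixing. Evidence for this rescue is slim, so the parent gets a parallel run.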